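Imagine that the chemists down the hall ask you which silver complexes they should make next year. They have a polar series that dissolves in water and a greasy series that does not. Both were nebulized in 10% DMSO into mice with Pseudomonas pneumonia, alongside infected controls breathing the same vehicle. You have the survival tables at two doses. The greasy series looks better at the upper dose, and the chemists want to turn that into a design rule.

Before you give them a rule, ask what the ranking assumes. Everyone received DMSO, so we are tempted to say that it subtracts out. That works only if it has the same effect with every drug at every dose. Yet DMSO appears able to take away most or all of a water-soluble silver complex's high-dose benefit, so that more drug looks worse. Your polar series may have been handicapped by a solvent it never needed, and a year of synthesis would follow that mistake. The controls cannot warn you, since they received no drug.

So begin with the change that matters most, and give the polar compounds in sterile water at every dose. Dissolve the greasy ones in DMSO and dilute to the lowest common percentage that keeps their highest doses dissolved. Alongside them, run two infected shams, one per vehicle. If those blanks need ions to nebulize, add about 1 mM phosphate buffer.

Next, connect the two halves with bridging arms, in which polar compounds are also given in the DMSO vehicle. Ideally you bridge each at both doses. When animals are short, protect the high-dose bridge, because the low dose may look perfectly reassuring.

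Now do two subtractions. Treated survival minus matching sham survival gives the benefit. Benefit in DMSO minus benefit in water gives the interaction, which you report at each dose with a confidence interval. Compare the shams, then test a dose-by-vehicle term in a survival model. Neither matching shams nor a nonsignificant result in small groups rules out trouble.

If the bridges differ by vehicle, rank only within each vehicle. Across them you are comparing formulations, and you cannot credit greasiness. Where survival drops with dose in DMSO, examine airway cell toxicity and consider DMSO-free nanoparticles before giving up.

The evidence here is slim and the mechanism unsettled, so other drugs, routes and DMSO levels need their own bridges. Once you exclude a meaningful interaction, a common vehicle is reasonable.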